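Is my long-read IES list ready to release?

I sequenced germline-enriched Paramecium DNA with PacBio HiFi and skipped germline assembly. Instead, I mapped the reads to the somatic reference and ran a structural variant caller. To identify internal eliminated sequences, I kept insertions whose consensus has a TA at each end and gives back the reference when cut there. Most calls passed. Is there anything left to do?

Yes, check whether each discarded call is really two IESs. However long the read, a few retained bases between neighbouring elements give the mapper too little reason to open a second gap. You get one insertion, and cutting at its outer TAs removes bases that belong in the reference.

Collect your failures, along with any clusters of clipped alignments lacking an accepted call, and build a local consensus for each. Look for two close TAs at the reference junction, allowing anything from one intervening base up to the spacing your mapper reliably separates. Then find that same TA, spacer and TA within the germline segment, and split there.

Keep the pair if each piece is TA-bounded and at least about 26 bp with one TA counted, the lengths total the net insertion, and the double deletion reproduces the reference exactly. Mark sites with several solutions.

Short matches arise easily in AT-rich DNA, and this procedure has no benchmark. Check the spacer and outer junctions in individual reads, and sequence some amplicons from a fresh extraction.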